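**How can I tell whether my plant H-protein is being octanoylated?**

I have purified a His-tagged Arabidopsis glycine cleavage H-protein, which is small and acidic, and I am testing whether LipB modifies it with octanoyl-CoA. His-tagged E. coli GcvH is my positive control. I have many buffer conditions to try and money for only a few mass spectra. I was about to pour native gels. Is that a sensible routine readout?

**Best answer:** Pour a 12% SDS gel as well. People dismiss it because an octanoyl group weighs only 126 Da, but small acidic proteins bind the detergent poorly and often defy predictions from mass. Your E. coli control actually drops to a distinct lower band upon octanoylation, and its two forms are easier to tell apart there than on a 12% native gel.

The mechanism is unknown, and the plant protein may behave differently, so let standards decide.

Spend your mass spectra verifying an unmodified and an octanoylated sample of the plant protein. Run these alone and mixed on both gel types, with the E. coli pair alongside. Tune the amount loaded and the running time, then keep whichever system splits the plant mixture cleanly. Read the direction of its shift from those standards, since the ladder can mislead you.

If SDS works, stop your buffer trials directly in SDS loading buffer at 1× final, and include a reaction lacking LipB. Rank conditions by band intensity as product / (product + apo), and calibrate against defined mixtures before quoting percentages.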